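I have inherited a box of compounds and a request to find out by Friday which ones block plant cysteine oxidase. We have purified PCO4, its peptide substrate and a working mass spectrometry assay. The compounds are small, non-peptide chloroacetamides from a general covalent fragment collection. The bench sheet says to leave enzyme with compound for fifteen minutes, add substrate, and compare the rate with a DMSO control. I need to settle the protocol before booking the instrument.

I should keep the fifteen-minute preincubation and follow the sheet. Covalent inhibition builds with time, so dropping the wait could lose me the slower compounds.

Is there any reason to distrust that step with this enzyme? There would be if I were testing unreactive peptides modelled on its substrate. Those can leave PCO4 running several times faster after a few minutes of contact, enough to disguise inhibition, and I would screen them by adding them together with substrate. But my box holds small electrophiles with no resemblance to the substrate peptide. That concern gives me no reason to change this assay.

I will give every well the same contact time and DMSO concentration, including the vehicle wells, which account for activity lost just by standing. Then I will add substrate, quench timed samples in formic acid and fit the linear range. For each compound, R is its rate divided by the vehicle rate. Anything below one by more than control scatter goes on to dose-response, with the same wait reported alongside its potency.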